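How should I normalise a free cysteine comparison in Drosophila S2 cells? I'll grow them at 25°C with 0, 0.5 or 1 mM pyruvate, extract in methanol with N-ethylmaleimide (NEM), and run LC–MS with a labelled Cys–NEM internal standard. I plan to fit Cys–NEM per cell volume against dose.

Best answer: Most people would raise ion suppression, but your labelled standard handles it. I'd ask what enters the numerator. When two forms of a substance end up in one signal, the wanted form is overstated, and no denominator separates them. People who score non-infectious virus-like particles by pelleting their structural protein can get strong signals without recognisable particles, probably because aggregates sediment too.

Your unwanted form would be cysteine reversibly bound to pyruvate, liberated as NEM uses up the free supply. Higher doses should bind more, flattening your curve and suggesting no response.

Even mild NEM extraction adds the bound pool to the free one in cancer cells, sometimes concealing sequestration altogether. Check for this in S2 cells by extracting parallel wells in plain 80% methanol. Look for 1DC and 3GC, cysteine's irreversible triose phosphate conjugates, and verify that they track cystine supply and that pyruvate doesn't shift the triose phosphates. If so, reconstitute dried extracts in 40 µL per µL of cell volume, divide each conjugate's peak by its labelled standard's, and fit those fold changes against dose.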